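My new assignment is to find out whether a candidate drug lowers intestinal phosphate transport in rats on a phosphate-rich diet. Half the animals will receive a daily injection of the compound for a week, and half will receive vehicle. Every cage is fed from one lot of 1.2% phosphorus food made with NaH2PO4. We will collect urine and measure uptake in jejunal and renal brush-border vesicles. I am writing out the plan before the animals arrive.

The essential step is to randomize the rats to drug or vehicle and compare them directly on the food we already have.

I did pause at NaH2PO4. When that salt is used to make a high-phosphate diet for comparison with a low one, it adds acid as well, and a sodium control leaves that difference standing. One then needs monobasic and dibasic salts blended to match diet pH, especially before crediting phosphate with a rise in intestinal uptake. Whether acidity causes such rises is unsettled, with little evidence and mixed reports, so anyone comparing those diets should check acidic and matched versions side by side.

Here, however, every rat eats from the same lot. Food acidity, phosphorus and sodium do not differ between my groups, so I have nothing to match and will proceed normally.

1. I will assign treatments at random within weight bands and code the samples so that the assay is blind.
2. I will keep feeding hours, injection times and the gap between feeding and tissue collection alike, alternating groups on the collection day.
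3. I will record food consumption and calculate phosphorus intake, in case the compound affects appetite.
4. I will prepare vesicles from the same length of jejunum in each rat and check brush-border marker enrichment.
5. I will measure initial uptake with and without sodium, subtract to obtain the sodium-dependent component, and normalize to protein. A transporter blot would not replace this measurement.
6. I will examine renal uptake and urinary phosphate to see whether the kidney also responds.
7. I will estimate the difference between drug and vehicle with a confidence interval, counting independent preparations as replicates.

The report will state the diet and its salt, and describe the result as the drug's effect on vesicle uptake in rats eating that food. Paracellular absorption would need a separate assay.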